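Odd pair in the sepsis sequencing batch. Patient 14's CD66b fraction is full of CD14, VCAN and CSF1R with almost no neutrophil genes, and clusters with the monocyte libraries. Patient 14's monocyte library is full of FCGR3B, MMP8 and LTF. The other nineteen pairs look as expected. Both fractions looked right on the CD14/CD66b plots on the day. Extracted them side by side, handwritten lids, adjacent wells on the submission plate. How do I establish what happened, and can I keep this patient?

This is almost certainly a swap during extraction or plating, and you can probably keep the patient. Both fractions were right by flow and each library has the other's profile, whereas cross-contamination would give blended profiles.

Check the sample sheet, index assignments and plate map first, then the original lids. Compare SNPs from the reads to confirm that both libraries come from one person, ideally against another sample from patient 14. That checks for a mix-up between patients, but cannot tell the two fractions apart.

To locate the swap, run qPCR for FCGR3B and VCAN on the leftover RNA, with a good pair as controls. If the tubes are reversed, it happened at or before extraction. If they are correct, it happened during plating or at the facility, and any RNA left in the plate will tell you which.

If genotypes match and each library sits cleanly within the opposite group, relabel them even if you never find the step. Keep the raw files unchanged, document the correction and confirm that your main results hold without patient 14. If either looks mixed, remake the libraries from verified RNA or drop the pair. Next time, use printed labels and a different tube colour for each fraction.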